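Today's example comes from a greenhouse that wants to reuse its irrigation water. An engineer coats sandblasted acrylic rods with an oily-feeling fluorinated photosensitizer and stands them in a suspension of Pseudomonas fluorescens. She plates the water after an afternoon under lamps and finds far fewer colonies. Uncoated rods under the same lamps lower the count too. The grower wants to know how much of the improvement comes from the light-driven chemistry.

Most of you would subtract the uncoated result. But where is that bare acrylic once she has coated it? It is covered up, and its ability to collect cells may have gone with it. A hydrophobic fluorinated layer can cut that loss almost to nothing, however sticky it sounds. Suppose bare rods remove half the cells and coated rods hold none. Your subtraction throws away 0.3 log of real killing.

So she runs four matched conditions in triplicate, with each kind of rod both lit and dark. She converts counts to log10(initial / final). She takes lit minus dark for coated rods, then subtracts lit minus dark for bare rods, which allows for lamp damage. This assumes the losses are independent.

With negligible coated dark loss and matching bare runs, the chemistry earns essentially all the credit.

Reduced adhesion has been shown only narrowly, and her organism might stick anyway. Her dark coated rods will tell her. If that loss is substantial, she must also recover and plate attached cells and compare total survivors.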